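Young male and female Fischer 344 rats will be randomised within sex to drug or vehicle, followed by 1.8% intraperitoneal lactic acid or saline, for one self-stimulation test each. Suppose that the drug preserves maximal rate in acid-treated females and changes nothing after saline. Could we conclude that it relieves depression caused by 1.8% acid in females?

Comments: General stimulation is the obvious objection, but the saline groups answer it.

A shared challenge can hit two groups unequally, distorting comparisons between them and spoiling retests. Female Fischer 344 rats can need a third of the male concentration, 1.8% versus 5.4%, and limited evidence suggests that 5.4% can suppress them for two weeks or more. Labs disagree, so anyone comparing efficacy between sexes should check by calibrating each and confirming recovery.

Your claim, though, compares females with females, tested once at a tolerable concentration. However differently males respond, the conclusion holds.

1. Run the protocol as drafted.
2. Compare drug with vehicle among acid-treated females.
3. Report the effect with its sex and concentration.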